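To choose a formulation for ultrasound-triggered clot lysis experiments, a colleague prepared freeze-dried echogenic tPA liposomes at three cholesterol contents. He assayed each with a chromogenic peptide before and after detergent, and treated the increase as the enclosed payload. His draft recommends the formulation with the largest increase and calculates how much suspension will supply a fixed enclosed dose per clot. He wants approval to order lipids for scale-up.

The order should wait, because both the ranking and the dose depend on a doubtful payload estimate. Enclosed tPA can cleave the peptide in intact liposomes. His ranking may therefore favor the least permeable membrane, while an underestimated payload would lead him to add too much suspension.

For each formulation, he should measure initial rates after buffer (A), excess PAI-1 (B), 0.5% Triton (C), and Triton followed by PAI-1 (D). He can start with twice as much active inhibitor as tPA on a molar basis and increase it until B levels off. That persistent activity is the shielded payload, rather than a sign of faulty inhibitor, provided D falls well below B and free tPA is almost entirely blocked. B/A gives the enclosed fraction, with D/C reported as background.

Evidence on substrate access is limited and inconsistent across labs, so each cholesterol content needs its own check. Wherever C, corrected for Triton's effect on free tPA, clearly exceeds A, he should use that value in 1 − (A − B)/C.

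He can then multiply each fraction by total active tPA per milliliter, rank the formulations again, and recalculate the dosing volumes.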